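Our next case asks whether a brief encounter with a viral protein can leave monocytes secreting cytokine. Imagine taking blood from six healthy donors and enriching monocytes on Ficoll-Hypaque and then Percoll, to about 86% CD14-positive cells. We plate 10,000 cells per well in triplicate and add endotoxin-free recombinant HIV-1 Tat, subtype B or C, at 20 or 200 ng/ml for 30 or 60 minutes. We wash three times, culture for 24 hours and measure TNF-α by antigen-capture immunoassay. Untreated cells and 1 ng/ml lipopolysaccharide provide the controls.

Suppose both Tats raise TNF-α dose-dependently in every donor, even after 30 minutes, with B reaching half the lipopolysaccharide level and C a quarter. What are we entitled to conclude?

Your immunoassay reports accumulated TNF-α regardless of which cell made it, so the other 14% deserve a look. They amount to about 1,400 cells per well, mostly lymphocytes, and washing probably removes many. To supply half the lipopolysaccharide signal, each would have to make roughly three times as much as a lipopolysaccharide-stimulated monocyte. That is implausible for resting lymphocytes from every healthy donor. An obligatory helper role isn't formally excluded, but it is unlikely with so few cells.

Tat also sticks to cells and enters them, so washing may not end its action. That means you can't claim signalling continues without Tat, although the exposure to Tat in the medium was still brief. If Tat did nothing, these endotoxin-free preparations should leave the wells at the untreated level, since handling alone would not produce a dose response.

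You can conclude that 30 minutes with either Tat is enough to trigger TNF-α secretion during the next 24 hours, with monocytes very probably the source. Your B preparation elicits about twice the response of C at these doses. Generalising that difference to the subtypes would need independent preparations and isolates, and showing that secretion persists throughout the day would need a time course.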